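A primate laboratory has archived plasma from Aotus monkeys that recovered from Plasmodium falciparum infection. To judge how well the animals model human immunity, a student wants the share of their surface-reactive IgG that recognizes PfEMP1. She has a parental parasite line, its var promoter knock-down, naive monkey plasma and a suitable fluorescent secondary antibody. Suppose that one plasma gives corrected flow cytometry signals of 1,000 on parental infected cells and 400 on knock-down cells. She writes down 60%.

**Question 1. What does her answer assume, and why is that doubtful?**

It assumes that all 400 units come from other antigens. A promoter knock-down appears to leave some PfEMP1 exposed, and this can account for about half of its binding. Her 60% is therefore a conservative estimate. She needs a baseline with less PfEMP1, either a matched SBP1 knockout or gently trypsinized knock-down cells. Dose makes the enzyme useful: 10 µg/mL generally removes PfEMP1 but reportedly spares RIFINs, which are cut at 1 mg/mL.

**Question 2. How should she get a better figure from her existing lines?**

She should split stage-matched pigmented trophozoites from each line and hold them in PBS for 15 minutes at 37 °C, with or without 10 µg/mL TPCK-treated trypsin. After adding inhibitor and washing, she stains all four preparations in parallel with test and naive plasma at 1:10.

She takes infected minus uninfected geometric mean fluorescence, keeps samples whose mock parental value exceeds the naive mean by more than three standard deviations, and subtracts each preparation's naive mean. The PfEMP1 share is (P − T)/P, where P is mock parental and T is treated knock-down.

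If T were 200, that share would be 80%, leaving 20% for all other targets together. The drop from 400 to 200 would represent leftover PfEMP1.

**Question 3. What must she verify before trusting it?**

The approach has little validation, and the leftover protein is inferred, so she should test it with her own plasma. Binding should plateau across 0, 5 and 10 µg/mL, with both lines nearing one floor. A Western blot should show that RIFIN and STEVOR survive, alongside a high-dose cleavage control and an intracellular marker of cell integrity. Losing other antigens would exaggerate her answer, while a trypsin-resistant PfEMP1 variant would make the correction inapplicable.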